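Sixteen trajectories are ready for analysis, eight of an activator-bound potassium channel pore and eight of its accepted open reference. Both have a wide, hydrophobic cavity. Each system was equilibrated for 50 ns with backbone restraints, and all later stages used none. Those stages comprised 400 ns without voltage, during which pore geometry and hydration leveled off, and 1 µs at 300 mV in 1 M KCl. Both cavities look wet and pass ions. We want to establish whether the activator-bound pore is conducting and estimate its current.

We will count ion crossings in the existing trajectories and interpret them directly. A wet, conducting hydrophobic cavity can mislead when the backbone is held in place, because the helices cannot make the small approach that may trigger drying. Here the restraints ended with equilibration, and both pores settled freely before voltage was applied. That source of bias is absent, so no additional relaxation is needed.

1. We will center each trajectory on the pore and define the same cavity boundaries in both systems.
2. Routine quality checks will confirm that the four subunits remain assembled and that the cavity contains no lipid. Any exceptions will be reported.
3. We will verify the voltage from V = E × Lz, using the applied field E and the box height Lz.
4. We will follow individual ions and score only complete passages through the pore. Reverse passages will be subtracted, and jumps across the periodic boundary will not count.
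5. Each replica's current will be calculated as I = Ne/t, where N is the net count, e is the elementary charge and t is the duration. One crossing per microsecond corresponds to about 0.16 pA.
6. We will count cavity waters in every saved frame and average them within each replica.
7. For both quantities, we will give means and confidence intervals, treating the replica as the unit of sampling. We will also express the activator-bound values relative to the reference.

If hydration and current are sustained and comparable to the reference, we will describe the activator-bound pore as conducting. Small differences that lie within the uncertainty will not be interpreted as effects of the activator.

The conclusion will apply to this pore domain over the simulated time. Absolute currents depend on the force field, salt and voltage, so the ratio to the reference will be our principal reported quantity.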